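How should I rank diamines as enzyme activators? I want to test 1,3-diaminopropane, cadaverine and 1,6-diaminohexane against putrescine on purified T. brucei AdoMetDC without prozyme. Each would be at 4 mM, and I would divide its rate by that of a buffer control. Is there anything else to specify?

A quick mix-and-read ranking could understate your putrescine benchmark and flatter its rivals. Preincubation reportedly brings this enzyme to full activity with putrescine without shifting the baseline. Whether other diamines behave similarly needs testing, so compare a brief warm-up against 2 h at 37°C for every compound and the buffer control. Add substrate last, well below Km, and keep the assays short. Follow any new diamine that gains activity to see where it levels off. Base your main ranking on the matched two-hour tubes, each divided by the two-hour control.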